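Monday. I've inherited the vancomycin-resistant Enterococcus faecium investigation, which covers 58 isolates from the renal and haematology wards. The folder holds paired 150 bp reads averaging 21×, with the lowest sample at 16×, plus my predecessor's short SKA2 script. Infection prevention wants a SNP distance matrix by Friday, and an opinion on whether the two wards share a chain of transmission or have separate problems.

A k-mer is seen less often than the read depth suggests, because it has to fit entirely within a read. With k=31, my 21× becomes at most 21 × (150−31+1)/150, or about 17, and one base below Q20 disqualifies every k-mer spanning it. Suppose the surviving counts are Poisson with a mean of 7. SKA2's default minimum of 5 would keep about 68% of sites in both isolates of a pair, while 3 would keep 94%. In a filtered alignment of many isolates, I could lose most of the SNPs. Two separate ward clusters might then look like one.

So the threshold has to be settled before I use that script.

First, I'll run `ska cov` at k=31 on a spread of samples, including the 16× one. Its model is w·Poisson(1) + (1−w)·Poisson(c), where w is the share of errors and c is the real k-mer coverage.

Second, I'll look at the fitted histograms. The program proposes the first count where the real component exceeds the error component. That guards against errors, but for reads this shallow the trough may preserve more variants.

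Third, I'll go back to the FASTQs and run `ska build` with my chosen `--min-count`. I anticipate 3.

Fourth, `ska nk` should show nearly three million split k-mers per isolate, matching the genome. Far fewer would point to dropout, and far more to errors or contamination.

Fifth, I'll calculate distances, read the missing-site figures for each pair, and see whether the ward links survive a change of threshold. If they keep shifting, I need mapping, assemblies or more reads. This check matters because the expected losses are known mainly from simulation.

Friday's note will give depth and threshold, and warn that about a tenth of SNPs may still be absent and the odd one false. No threshold rescues those hidden by repeats or by another variant within 15 bases.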